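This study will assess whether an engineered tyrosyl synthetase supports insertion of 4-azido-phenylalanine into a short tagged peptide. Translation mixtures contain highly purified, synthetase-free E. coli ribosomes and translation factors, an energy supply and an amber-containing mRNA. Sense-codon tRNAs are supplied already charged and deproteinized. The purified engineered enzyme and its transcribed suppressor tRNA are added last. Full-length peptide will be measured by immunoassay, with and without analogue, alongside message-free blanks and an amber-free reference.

The natural first choice is to compare yields with and without the analogue, and that will be our primary analysis. It becomes ambiguous in extracts such as tobacco BY-2, where resident synthetases apparently load the azide onto the suppressor. There, crediting the added enzyme requires an increase over a reaction lacking only that enzyme. Our mixture receives its other tRNAs precharged and contains just one synthetase, so no competing enzyme is available.

We will subtract the mean blank from all readings and confirm that they fall within the assay's linear range. For each independent run, analogue-dependent suppression will be calculated as (P − M)/R, where P is the signal with analogue, M is the signal without it and R is the reference. We will report the mean and its confidence interval, together with M/R as background readthrough.

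A reproducible positive difference will be accepted as evidence that the engineered enzyme drives suppression in this system. Mass spectrometry will be used to confirm the residue at the amber position.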